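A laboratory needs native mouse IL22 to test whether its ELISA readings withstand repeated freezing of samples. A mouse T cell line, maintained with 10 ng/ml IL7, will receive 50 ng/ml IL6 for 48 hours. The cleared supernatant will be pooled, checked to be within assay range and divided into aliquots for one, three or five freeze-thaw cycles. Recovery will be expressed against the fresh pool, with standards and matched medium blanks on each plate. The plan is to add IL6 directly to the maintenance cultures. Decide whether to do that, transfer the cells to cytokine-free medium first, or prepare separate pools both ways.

The cells serve only as a source of native IL22, and the comparison that matters begins after their supernatant is pooled. Would material made with IL7 present differ in a way that affects that comparison?

It could differ in concentration. IL7 supports survival and may modify the response to IL6, so the IL22 produced could not be credited to IL6 alone. But nobody is asking which cytokine induced it. T cell lines also vary in how much IL22 they can make, and the planned range check will expose an inadequate yield before any freezing effort is spent.

Could the cultures differ from one another in cell density, secreted proteases or IL22 glycosylation? They could, but pooling gives every aliquot the same mixture. The fresh reference and the samples frozen one, three or five times all begin with identical analyte and identical residual IL7 and IL6.

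What about treating supernatant as equivalent to the standard diluent, or one plate as equivalent to the next? IL7 is unlikely to register in an IL22 sandwich assay, and matched medium blanks would reveal background from the additives. A constant proportional matrix effect cancels when recovery is expressed against the same pool, while standards on each plate account for ordinary differences in signal development.

Culture medium is not serum, so the result will describe stability in this supernatant. Removing IL7 would not make it more representative of other sample types. Withdrawal would instead add handling and risk killing cells that depend on the cytokine, reducing yield and releasing proteases. Preparing both pools would double the assay work to examine a culture variable that has little bearing on the freezing question.

The laboratory should add IL6 directly to the maintenance cultures and proceed as planned.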